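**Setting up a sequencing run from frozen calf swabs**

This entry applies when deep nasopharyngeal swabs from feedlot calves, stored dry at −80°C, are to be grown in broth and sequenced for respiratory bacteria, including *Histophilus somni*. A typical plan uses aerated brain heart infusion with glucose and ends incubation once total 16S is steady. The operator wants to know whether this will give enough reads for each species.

**Problem.** Total 16S steadies at 10 h, but *H. somni* DNA rises until roughly 14 h in at least some culture-positive swabs. The earlier harvest distinguishes positives reasonably well, yet typically yields a third of the coverage or less. The broth is workable despite this organism's pure-culture needs.

**Action.** Place the briefly thawed swab head in 14 mL of broth with 1% glucose. Stir vigorously at 35°C beneath an air-permeable seal for 14 h. Test for *Mycoplasma bovis* another way, as it stays scarce and waiting loses some detections.

**Verification.** Starting load or freezing damage might shift the peak.

1. Enrich three or four known positives and one negative from your own storage.
2. Pellet 1 mL at 0, 8, 10, 12, 14 and 16 h.
3. Measure each target's copies per mL by species-specific qPCR, plotting positives apart from the negative.

**Decision.** If *H. somni* never passes its 0 h value, set negative calls aside and trial fresh swabs or supplemented broth in 5% CO₂. If it increases, retain the broth and harvest when your targets are jointly highest.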